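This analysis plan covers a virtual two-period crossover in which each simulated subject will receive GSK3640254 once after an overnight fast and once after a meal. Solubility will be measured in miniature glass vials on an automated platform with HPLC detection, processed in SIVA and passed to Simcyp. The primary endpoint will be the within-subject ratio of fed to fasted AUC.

The endpoint is most vulnerable through its denominator. For this drug, micelle:water partition coefficients from standard FaSSIF and FeSSIF give excessive fasted exposure and hence too low a ratio. Both media will therefore include cholesterol and oleic acid, the second of which reduces fasted solubility by around half.

Fasted vials will contain 3 mM bile salt, 0.75 mM phosphatidylcholine, 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol at pH 6.5. Fed vials will contain 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL, respectively, near pH 5. Sampling will follow 24 hours at 37 °C.

One neutral and one ionized coefficient will be estimated from these two conditions together, with any standard-media readings excluded. Fitted and measured fasted solubility will be reported side by side. Agreement with fed clinical exposure will not count as validation, because either coefficient set predicts it similarly.

The report will note that the fit does not reproduce fed solubility across pH. Both periods will be simulated with the supplemented-media coefficients.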